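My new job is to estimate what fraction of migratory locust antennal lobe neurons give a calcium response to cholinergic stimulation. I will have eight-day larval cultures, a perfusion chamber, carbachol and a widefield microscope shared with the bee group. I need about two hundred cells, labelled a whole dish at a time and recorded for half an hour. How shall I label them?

Breakdown of the agonist by surface acetylcholinesterase is the obvious worry, but carbachol resists that enzyme.

What I can't control in bulk labelling is where the label settles. A molecule outside its working compartment contributes nothing, however much the cell contains. Macrophages can make plenty of the channel CALHM6 and still look negative in an ATP release assay, probably because it hasn't reached their surface.

For me, the molecule would be an acetoxymethyl (AM) ester dye, and the compartment the cytosol. Dye held elsewhere could make a neuron visible while leaving its response invisible. I'd score that cell as negative and underestimate the fraction.

Cultured locust neurons are known to sequester and extrude several common AM indicators rapidly, so copying the bee group could leave me almost no signal. My first choice is Cal-520 AM, which does load them well. I'll wash for 10 minutes in L15 with 10 mM HEPES, pH 7.3, then load at 8 µM in that medium for 90 minutes at 30 °C. In a half-hour pilot I want even, steady fluorescence without puncta. Every recording will end with the ionophore calcimycin at 5 µM, and I'll call a cell unresponsive to carbachol only if it clearly answers the ionophore.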